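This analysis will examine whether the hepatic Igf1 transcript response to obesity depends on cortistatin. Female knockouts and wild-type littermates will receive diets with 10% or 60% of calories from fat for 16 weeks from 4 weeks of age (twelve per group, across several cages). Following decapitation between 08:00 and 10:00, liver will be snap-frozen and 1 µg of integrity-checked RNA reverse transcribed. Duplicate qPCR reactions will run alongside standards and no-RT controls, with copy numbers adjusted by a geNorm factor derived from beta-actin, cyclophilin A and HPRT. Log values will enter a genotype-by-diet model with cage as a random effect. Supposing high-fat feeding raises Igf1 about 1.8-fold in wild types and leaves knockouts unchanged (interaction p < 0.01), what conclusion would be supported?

The result would support the conclusion that, in female mice, the rise in hepatic Igf1 mRNA with high-fat feeding depends on cortistatin. The evidence is the interaction, which directly tests whether the diet response differs between genotypes. We will report each genotype's fold change and the ratio between them, about 1.8, with confidence intervals. The knockout interval will show how much residual response remains possible.

High-fat feeding can shift hepatic reference genes such as beta-actin, but a shift shared by both genotypes would cancel in the interaction. To create this pattern, the geometric mean of three functionally unrelated genes would have to respond to diet about 1.8-fold differently between genotypes, which is unlikely with equal inputs of intact RNA. Littermate controls and a fixed collection window keep the groups comparable, and the model accounts for shared cages.

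The finding will therefore be stated as a cortistatin-dependent transcript response to an obesogenic diet, without specifying whether cortistatin acts through growth hormone, weight gain or the liver itself.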